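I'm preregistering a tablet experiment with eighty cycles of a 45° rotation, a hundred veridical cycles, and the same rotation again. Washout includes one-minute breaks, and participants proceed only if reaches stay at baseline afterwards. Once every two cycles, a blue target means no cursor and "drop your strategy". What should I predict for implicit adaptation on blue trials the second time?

Most people would worry about adaptation left from the first exposure, but your long washout and rebound checks cover that. I'm more interested in your treating an off command as complete. Control is seldom that tight, and the stronger the activity being restrained, the more a small escape matters. Bacteria carrying a hyperactive DNA-moving enzyme can die out while its gene is nominally off, probably because a little still gets made.

Your blue target restrains a strategy that becomes much stronger early in relearning, when people simply remember where to aim. They probably fail to drop it on some trials. With 19° more aiming, about 15% carryover adds 3°. So expect blue trials to suggest savings, meaning faster relearning, with the advantage fading as aiming converges. The implicit process could meanwhile be unchanged or weaker.

I'd replace blue trials with aim reports before every reach in both exposures, and calculate hand angle minus reported aim. Follow each exposure with ten no-feedback cycles straight at the target, after matched pauses. Register a two-sided test, because adaptation may fall. Your hundred veridical cycles could alone lower it by a few degrees, so include a group that receives matched veridical practice before its first rotation, and measure any fall against that group.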